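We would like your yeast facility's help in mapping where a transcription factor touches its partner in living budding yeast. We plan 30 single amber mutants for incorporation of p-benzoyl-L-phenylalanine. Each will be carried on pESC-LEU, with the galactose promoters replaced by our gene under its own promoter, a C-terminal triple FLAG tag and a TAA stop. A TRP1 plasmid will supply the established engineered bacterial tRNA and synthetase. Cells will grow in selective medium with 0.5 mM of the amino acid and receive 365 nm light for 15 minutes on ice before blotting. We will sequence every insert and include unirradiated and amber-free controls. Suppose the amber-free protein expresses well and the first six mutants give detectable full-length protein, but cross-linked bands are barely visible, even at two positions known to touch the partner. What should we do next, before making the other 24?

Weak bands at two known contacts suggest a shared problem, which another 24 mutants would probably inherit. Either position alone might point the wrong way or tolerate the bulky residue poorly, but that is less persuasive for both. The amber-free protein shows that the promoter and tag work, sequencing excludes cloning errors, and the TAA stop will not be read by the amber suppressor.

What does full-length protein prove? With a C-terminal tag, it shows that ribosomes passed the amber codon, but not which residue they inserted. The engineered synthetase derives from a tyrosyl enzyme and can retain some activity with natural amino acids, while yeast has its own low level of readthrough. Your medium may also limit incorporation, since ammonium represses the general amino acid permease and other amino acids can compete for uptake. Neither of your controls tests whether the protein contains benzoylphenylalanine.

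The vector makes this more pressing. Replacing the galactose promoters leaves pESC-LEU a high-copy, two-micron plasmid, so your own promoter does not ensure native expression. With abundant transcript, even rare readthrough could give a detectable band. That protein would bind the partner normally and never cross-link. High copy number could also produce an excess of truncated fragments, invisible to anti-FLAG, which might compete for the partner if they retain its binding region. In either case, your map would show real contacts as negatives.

This particular plasmid has another drawback, which has emerged from limited experimental evidence and which your results alone would not identify. Its LEU2 marker fragment includes a leucine tRNA gene, starting 463 nucleotides before the start codon, that can substantially impair benzoylphenylalanine incorporation. Why it does so has not been established, and I cannot give you a reliable size for the effect. Replacing the galactose promoters leaves it intact, so it is my first suspect.

I would hold the other 24 and inactivate that gene. Cut out its HpaI to SfoI segment and religate, or use inverse PCR if either enzyme cuts elsewhere, then confirm the junction and growth without leucine. Put your two known-contact mutants into the repaired vector and run them beside the stock versions, with and without 0.5 mM amino acid, keeping the medium and light unchanged.

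If full-length protein depends on the amino acid and the cross-links become clear, build the whole panel on the repaired backbone. If they remain faint, uptake and competition from truncated fragments are still open, and you can examine them with one known source of interference removed.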